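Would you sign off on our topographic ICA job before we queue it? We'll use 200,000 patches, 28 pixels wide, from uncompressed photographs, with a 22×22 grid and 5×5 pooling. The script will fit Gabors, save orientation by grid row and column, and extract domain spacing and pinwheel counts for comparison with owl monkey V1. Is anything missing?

Compression artifacts often distort learned filters, but your source images avoid that.

What catches my eye is that an array index is serving as a position. Unless indices progress steadily across the space being represented, clusters in the array may overlap completely in that space.

Monkey cortex does progress steadily across the visual field, whereas topographic ICA manages this only locally. Expect convincing grid pinwheels from units whose orientations are jumbled in the image. Your script would record that as agreement with V1.

Please save the fitted centers too, and base the comparison on an unsmoothed orientation map at those visual-space positions. Omit fits with mean absolute error beyond 12.5% of filter range. For four, five and six orientation classes, rank each class's Kullback–Leibler divergence from a lattice among 10,000 uniform random sets of equal count, using about one bin per unit. Let the pinwheel stage run only when divergence is high and shuffling orientations among centers cannot account for it.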